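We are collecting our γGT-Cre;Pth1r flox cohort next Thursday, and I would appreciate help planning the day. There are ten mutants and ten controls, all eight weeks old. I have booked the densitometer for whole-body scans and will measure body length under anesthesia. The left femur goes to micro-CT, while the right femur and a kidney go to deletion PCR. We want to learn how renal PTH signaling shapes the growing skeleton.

The most valuable addition is a spine sample from each mouse. Your right femur could be negative while γGT-Cre has recombined in the spinal column. Because Pth1r acts directly in cartilage and bone, any vertebral deletion would offer a competing explanation for both length and whole-body density.

On Thursday morning, photograph the tails and take two radiographic views of all twenty spines. Have someone blind to genotype score curling, wedging and fusion.

At dissection, collect blood for calcium, phosphate, PTH and FGF23. Put lumbosacral vertebrae, spinal cord and ear into separate tubes, cleaning tools between tissues and handling kidney last. Test them beside your planned samples, using ear to detect germline deletion.

If spinal excision appears, mark the whole-animal measurements as possibly confounded. Lead with femoral micro-CT and blood chemistry, as long as femoral PCR is negative.

Which spinal cells this driver reaches is unresolved, so a band alone would not prove harm. Follow it with reporter mapping against Pth1r expression, and confirm the renal contribution using an adult-induced proximal tubule line.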